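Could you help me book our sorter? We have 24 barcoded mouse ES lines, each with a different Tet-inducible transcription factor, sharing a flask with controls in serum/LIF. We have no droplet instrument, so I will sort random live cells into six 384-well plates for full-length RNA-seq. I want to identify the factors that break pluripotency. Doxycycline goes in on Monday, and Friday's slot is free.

Book Tuesday, about 24 hours after induction. Strong factors rewrite expression within 12–24 hours even with LIF present, and their cells then proliferate slowly and die more often. The sorter samples whatever remains in the flask. An even pool gives you roughly 90 wells per line, but a line losing one doubling daily would fill only about six by Friday, against roughly 45 on Tuesday. Even Thursday risks losing your strongest candidates. Check beforehand that a known strong factor shifts markers within a day in your cells.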